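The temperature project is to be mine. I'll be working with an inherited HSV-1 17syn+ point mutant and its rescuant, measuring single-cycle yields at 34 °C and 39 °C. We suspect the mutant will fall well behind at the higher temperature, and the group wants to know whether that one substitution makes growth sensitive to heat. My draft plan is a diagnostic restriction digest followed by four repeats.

A yield comes from everything in the genome of the virus in the tube. Passage adds mutations and plaque picking fixes existing variants, so these two could have drifted apart. A mix-up of stocks is possible too. Whatever the reason, a pair like mine can look right at the target and still be separated by a dozen or so protein-altering changes. The digest would pass them, and four repeats would give me any background effect four times.

That means I need complete genome sequences from my actual assay stocks, with no further passage afterwards. I'll map both to one reference, confirm the substitution, and write down everything unshared, including indels, big deletions and foreign DNA. Beside each variant go its coding effect and the fraction of reads at that site supporting it. I'll also mark repeats I can't resolve.

I'm looking for essentially the same near-fixed variants in both. A mismatch wouldn't kill the idea, but I would then want independent, sequenced mutants to falter at 39 °C while several viruses without the substitution cope.

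I'll submit the DNA first, and hold off calling this a temperature-sensitive allele until I have a match or that confirmation.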